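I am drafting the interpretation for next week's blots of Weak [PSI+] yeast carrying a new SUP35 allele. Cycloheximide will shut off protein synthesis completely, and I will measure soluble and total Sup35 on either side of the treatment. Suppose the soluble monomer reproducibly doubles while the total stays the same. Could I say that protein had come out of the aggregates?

I should read that as release, in the ordinary way. The case that needs more thought is a level signal. Wild-type Weak and Sc37 cells lose soluble Sup35 during a chase, so a mutant can have an effect without ever climbing above its starting value. My supposed pool doubles, however, with synthesis blocked. A falling baseline can conceal an increase but cannot produce one, whatever causes the fall. The extra monomer must have come from existing insoluble protein. If I see that doubling, I will write that Sup35 was released from aggregates.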